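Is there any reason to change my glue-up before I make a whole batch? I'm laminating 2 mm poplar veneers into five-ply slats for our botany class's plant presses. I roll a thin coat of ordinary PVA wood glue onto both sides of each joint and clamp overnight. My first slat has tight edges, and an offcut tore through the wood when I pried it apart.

Carry on as you are. Coating both sides becomes a concern when poplar veneers are hot-pressed with only citric acid, where it can make the layers come apart and each joint should have one untreated side. You are using PVA, which forms its own film as water leaves, and two thin coats are a normal way to ensure coverage.

Keep the total spread within the label's range, close the joints while wet and clamp evenly. Tight edges and failure through the wood are both signs of a good bond.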